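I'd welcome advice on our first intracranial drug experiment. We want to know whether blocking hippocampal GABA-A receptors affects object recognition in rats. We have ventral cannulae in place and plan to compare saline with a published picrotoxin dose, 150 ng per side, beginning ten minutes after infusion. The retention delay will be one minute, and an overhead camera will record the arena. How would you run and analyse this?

Start with a dose pilot. Your dose is described as subconvulsive, yet most rats may show seizure signs and sample exploration may fall, even without stressors. Either could masquerade as memory loss. Reduce the dose if signs appear, remembering that 100 ng can do the same.

Observe each animal from infusion until testing ends, since onset at 5–30 minutes overlaps your session. Tally wet dog shakes, facial twitches, wild running, clonus and postural collapse for all rats.

Decide beforehand to exclude convulsions and exploration below 5 seconds in either phase. Compare sampling and line crossings, then compare (novel − familiar)/(novel + familiar) between treatments. Test the treatment-by-object interaction and each object's raw time, and see whether impairment follows the milder signs.

Include counterbalanced muscimol, ideally with a dorsal group. One minute doesn't necessarily bypass the hippocampus, because dorsal inactivation can impair performance at that delay.

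If signs or reduced sampling accompany the effect, describe it as impaired novelty preference with those confounds. The literature is inconsistent, so let your own pilot and controls settle what applies.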